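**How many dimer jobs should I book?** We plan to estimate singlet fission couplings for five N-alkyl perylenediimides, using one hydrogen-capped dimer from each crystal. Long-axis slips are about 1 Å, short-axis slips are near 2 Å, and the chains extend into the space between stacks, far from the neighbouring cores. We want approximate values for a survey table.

**Best answer:** Your count depends on whether a trimmed molecule can represent the whole one in an interaction. That becomes doubtful when the deleted atoms touch the partner, since their influence disappears with them. In perylenediimides slipped about 3 Å lengthwise and barely sideways, hydrogen caps can miss the coupling by up to about twofold, probably because the chains lie over the neighbour's π core. Such packings need extra jobs with longer caps.

Your slips keep the chains away from that core, and under those conditions hydrogen caps give serviceable approximate couplings. Book five dimer jobs, plus the monomer calculations that feed them. Keep the crystal slips and spacing, and cap with hydrogen as planned.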